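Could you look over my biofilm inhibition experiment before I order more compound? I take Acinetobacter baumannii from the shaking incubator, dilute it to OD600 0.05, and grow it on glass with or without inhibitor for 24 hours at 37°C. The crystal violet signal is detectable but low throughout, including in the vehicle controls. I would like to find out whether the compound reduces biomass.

The amount of biofilm this organism forms on glass depends on how its starter was grown, even after dilution to a common OD. Still cultures give much more at 24 hours than agitated ones, so your controls probably have room to improve.

1. Keep the starter stationary for about 24 hours at 37°C.
2. Mix, dilute directly to 0.05, and seed both inhibitor and vehicle wells from it.
3. Before spending compound, compare untreated biofilm from three still and three shaken starters of equal age, since the size of the benefit is hard to predict.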